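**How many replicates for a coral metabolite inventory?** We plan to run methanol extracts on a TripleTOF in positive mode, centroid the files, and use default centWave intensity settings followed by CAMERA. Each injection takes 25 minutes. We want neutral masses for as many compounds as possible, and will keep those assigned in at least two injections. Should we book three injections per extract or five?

**Best answer**

Every replicate will face the same fixed threshold. Repetition helps with random misses, but does little for a class of signals that consistently falls short. Genome analysts meet this when counting DNA carried along by mobile elements: a minimum length excludes the tiny segments, however real they are.

Your equivalent is centWave's requirement for three scans at intensity 100 or above. CAMERA needs a second related ion to assign a mass, so compounds with weak companions could fail five times as readily as three, leaving an inventory biased towards strong signals.

On centroided TripleTOF data, that prefilter can discard most adducts and fragments while retaining most protonated ions. Measure the loss in coral before booking. Inject one extract spiked with known compounds three times, and list their companions from raw spectra. Process with `prefilter = c(0, 0)`, then with the default, avoiding strict `groupCorr` cutoffs. Keep settings that preserve the companions, and let the repeatability of the resulting masses decide your replicate number.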